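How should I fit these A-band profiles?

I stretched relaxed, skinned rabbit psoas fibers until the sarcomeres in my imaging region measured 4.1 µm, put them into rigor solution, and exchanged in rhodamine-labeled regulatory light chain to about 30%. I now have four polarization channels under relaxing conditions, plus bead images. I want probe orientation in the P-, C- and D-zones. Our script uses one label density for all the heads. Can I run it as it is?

Profiles like yours come from label settling on myosin heads during exchange, followed by optical blur during imaging. At ordinary lengths, around 2.6 µm, partial exchange in rigor can favor the exposed P-zone over the zones surrounded by thin filaments, probably through easier access. Labs report mixed results on that, so anyone working at such lengths should check their own profiles.

Your exchange took place at 4.1 µm. With 1.1 µm thin filaments, their tips were 2.05 − 1.1 = 0.95 µm from the M-line. Thick filaments extend only about 0.8 µm, so all three zones were outside overlap and none had that advantage. Go ahead with your single density.

1. Obtain the point spread function (PSF) from your beads. The zones are small enough that their signals will mix substantially.

2. Align the A-bands on their centers and average them, leaving out skewed or damaged ones that would smear the profile.

3. Fit total intensity with one density, ρ, on both sides of the bare zone, convolved with the PSF. Allow for nonspecific binding, starting around 10%. Blur will give the profile soft edges.

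4. Use your calibrated channels to calculate P2 = (3⟨cos²θ⟩ − 1)/2 at each position. Here θ is the angle between the probe and the filament axis.

5. Fit one P2 per zone with observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ is convolution and ρ is constant wherever there are heads. Simply reading the pixel at each zone's center would include light from its neighbors.

6. Inspect the residuals, and compare the sarcomere average with a whole-fiber measurement at the same length.

Report the three values with their variation between fibers, and state the sarcomere length, since stretch itself may affect head orientation.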